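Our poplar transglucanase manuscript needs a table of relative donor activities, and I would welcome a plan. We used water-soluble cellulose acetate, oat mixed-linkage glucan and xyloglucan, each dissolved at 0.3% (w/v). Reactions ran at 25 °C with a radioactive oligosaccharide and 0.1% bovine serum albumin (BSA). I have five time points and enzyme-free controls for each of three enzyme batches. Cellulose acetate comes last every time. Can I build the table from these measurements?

Yes, you can. What I check first with a weak cellulosic donor is its physical state. Solid cotton or filter paper can look misleadingly poor in 0.1% BSA, probably because the enzyme adsorbs to it. Such comparisons call for a titration into the percent range and a measurement of retained enzyme. Your cellulose acetate is in solution, as are the other two donors, so that cause is absent and the standard analysis applies.

1. Correct each time point using the matching enzyme-free control.

2. Plot radioactive product against time, and take the slope of the initial linear portion for every donor and batch.

3. Within each batch, calculate relative activity as 100 × donor rate ÷ xyloglucan rate.

4. Tabulate the mean and standard deviation across batches, and give the absolute xyloglucan rate and reaction conditions in a footnote.

You can then say that cellulose acetate was the least effective of the three under these conditions. Name the derivative in full, since its rate does not tell readers how the enzyme behaves on native cellulose.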